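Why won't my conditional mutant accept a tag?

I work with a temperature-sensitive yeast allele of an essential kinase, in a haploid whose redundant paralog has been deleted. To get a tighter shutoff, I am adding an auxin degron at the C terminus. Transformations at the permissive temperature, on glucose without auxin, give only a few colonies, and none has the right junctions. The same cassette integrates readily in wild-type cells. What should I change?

The usual next move is a shorter tag, but that is unreliable. An uninduced degron can itself push a weakened protein below what survival requires. In dbf2-2 dbf20Δ cells, one miniAID repeat is lethal, just as three are. Introduce a downstream bypass first, then tag. For Dbf2, dominant CDC14-TAB6-1 keeps the three-repeat strain alive, while galactose plus auxin still stops proliferation. Your pathway needs a known suppressor that leaves your readout informative. Tag a diploid heterozygous for it, dissect tetrads to see whether tagged spores require it, and include it in every control.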